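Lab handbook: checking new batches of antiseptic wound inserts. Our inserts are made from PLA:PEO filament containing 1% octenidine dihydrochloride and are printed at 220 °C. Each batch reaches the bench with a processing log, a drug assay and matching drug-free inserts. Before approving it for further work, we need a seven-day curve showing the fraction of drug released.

Most newcomers reach for water, but printing can leave octenidine poorly water-soluble though still antimicrobial. An insert capable of releasing most of its load may then release almost none.

1. Heat some drug for five minutes at 220 °C, plus the logged extrusion step, so that it represents what the inserts contain.
2. Measure its solubility at 37 °C in 20 g Tween 20 plus 980 g water. This matters most, because unheated powder can mislead.
3. Shake each insert at 100 rpm and 37 °C in 20 mL, or 3 × load / solubility if larger, to prevent saturation.
4. Include water and simulated wound fluid, since the procedure rests on little evidence and Tween probably exaggerates wound exposure.
5. Withdraw 1 mL at 1, 2, 4 and 8 hours, then daily, adding warm medium to maintain volume.
6. Read at 280 nm with medium-matched standards and drug-free insert blanks, since Tween can absorb there.
7. Account for withdrawals: fraction released = (current concentration × vessel volume + drug previously withdrawn) / assayed content.
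8. Extract spent inserts to confirm the remainder.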